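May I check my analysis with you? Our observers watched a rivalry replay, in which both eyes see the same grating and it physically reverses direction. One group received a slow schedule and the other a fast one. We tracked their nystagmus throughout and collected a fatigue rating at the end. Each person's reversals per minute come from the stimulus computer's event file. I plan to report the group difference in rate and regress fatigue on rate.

Your plan is fine. Rates need calibrating when reversals are inferred from eye movements, because false detections and misses can raise low rates and lower high ones, narrowing a group gap. Yours come from the event file, which records every reversal actually shown, so the eye tracker's errors never enter them. Report the rate difference as it stands. Then regress fatigue on logged rate with one point per observer, inspect the residuals, and give the slope with its confidence interval. No correction to the rates is needed.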